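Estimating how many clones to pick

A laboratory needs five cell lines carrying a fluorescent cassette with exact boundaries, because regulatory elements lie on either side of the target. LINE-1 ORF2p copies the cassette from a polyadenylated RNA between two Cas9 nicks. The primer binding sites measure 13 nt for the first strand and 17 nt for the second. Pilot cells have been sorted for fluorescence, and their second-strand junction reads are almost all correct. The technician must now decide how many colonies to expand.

The estimate depends chiefly on the junction that has not been sequenced. ORF2p binds poly(A) preferentially and accepts mismatched primers, so first-strand synthesis apparently often begins on the tail. The resulting alleles carry extra bases but still fluoresce. With a 13 nt site, only about half of first-strand junctions may be clean, even when the other end exceeds 95%.

Sequence each junction separately, retaining products tens of bases longer or up to 80 bp shorter than intended. For each, divide indel-free reads by all quality-passing reads to obtain f1 and f2. Assuming one insertion per clone and independent errors, obtaining five correct lines takes on average

N = 5 / (f1 × f2).

This means roughly eleven clones, plus a safety margin, where the existing data suggest five or six.

It is usually better to lengthen both sites to about 30 nt first. This can bring f1 to around 0.8 at a similar insertion rate, reducing N to about seven. Sites of 50 nt can lower insertion efficiency. These figures rest on limited evidence, so remeasure both junctions after redesign and verify the chosen clones with spanning long reads.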